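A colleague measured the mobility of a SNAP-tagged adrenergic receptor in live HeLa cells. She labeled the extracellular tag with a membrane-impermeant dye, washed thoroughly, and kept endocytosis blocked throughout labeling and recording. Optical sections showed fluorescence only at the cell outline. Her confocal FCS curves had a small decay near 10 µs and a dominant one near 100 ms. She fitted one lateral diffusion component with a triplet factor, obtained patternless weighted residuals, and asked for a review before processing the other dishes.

Keep the present model and process the remaining dishes.

An additional 3D diffusion term is needed when fluorescent receptor inside the cell passes through the focus. That commonly happens with fluorescent protein fusions, which light up internal membranes too and can give a millisecond decay that passes for blinking. In this experiment, the dye could reach only surface receptors, and those receptors were kept from internalizing. Whatever receptor lies inside is unlabeled. The 10 µs decay is appropriate for the dye's photophysics, and the residuals leave nothing for another component to explain.

Continue fitting G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞, where N is the apparent particle number, T and τT describe the triplet state, and G∞ is the baseline. Apply the same exclusions for bleaching and membrane movement to every dish. Convert each diffusion time through D = w₀²/(4τD), using that session's lateral focal radius, and give the spread between cells. State how endocytosis was blocked, since such treatments can themselves affect mobility.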